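When detection hangs on one chemical detail, material without that detail goes uncounted. Phloroglucinol, a stain for lignin in plant walls, reacts mainly with one of its residues. Anthers can be almost unstained while retaining lignin's natural fluorescence, probably because the polymer's makeup has changed.

Antithrombin, used to detect 3-O-sulfate groups on the cell-surface sugar heparan sulfate, binds only certain arrangements of them. Deleting one enzyme can end binding while leaving most of those groups in place. Both readouts exaggerate loss.

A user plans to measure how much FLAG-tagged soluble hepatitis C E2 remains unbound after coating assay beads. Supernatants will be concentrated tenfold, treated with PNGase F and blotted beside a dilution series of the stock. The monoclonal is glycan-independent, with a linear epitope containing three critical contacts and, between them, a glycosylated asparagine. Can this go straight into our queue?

We would ask for a validation blot first. The antibody is as selective as the stain or antithrombin, and digestion makes the samples differ from the standards within its binding site. Unbound E2 could read low, making poor coating look complete.

An epitope that crosses a glycosylation site warns of a blank lane after PNGase F. The enzyme turns the asparagine into aspartate, and the new charge is probably what can defeat even a glycan-independent antibody whose mapped contacts are untouched. Evidence is confined to one antibody, so test your own.

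Submit equal amounts of untreated, PNGase F-treated and EndoH-treated stock for duplicate blots with the monoclonal and anti-FLAG. EndoH retains the asparagine and may retain the signal, although the band can smear. If the PNGase F product shows with anti-FLAG but fades with the monoclonal, omit digestion, or digest samples and standards alike and quantify FLAG.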